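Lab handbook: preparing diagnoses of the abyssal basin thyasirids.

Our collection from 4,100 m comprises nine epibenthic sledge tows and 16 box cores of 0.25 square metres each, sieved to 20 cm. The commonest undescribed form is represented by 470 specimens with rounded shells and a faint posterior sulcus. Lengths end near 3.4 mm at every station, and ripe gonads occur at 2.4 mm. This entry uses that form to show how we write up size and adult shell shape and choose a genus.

1. **Separate the measurements by gear.** Record penetration, sieved depth and area. Stations worked with the same equipment share its bias, so their agreement does not establish full-grown size.

2. **Search deep-digging, large-volume samples.** This step matters most. Borrow regional trawl lots that came up full of mud, including old ones, and inspect large thyasirids stored under other names. On future cruises, sieve core layers below 20 cm separately. One large specimen can change a diagnosis, whereas the same ceiling in such material supports a minute species. Extra sledge tows help far less.

3. **Calculate what the cores leave open.** When area A yields no large animals, their 95% upper density limit is roughly 3/A. Our 4 square metres therefore allow 0.75 per square metre. Patchiness weakens this bound, and it does not cover unsieved mud.

4. **Lay out a growth series.** Plot height/length and inflation/length against length. Smaller individuals can be less angular, with a weaker lunule, sulcus and sculpture and less lobed lateral pouches, so they may suggest the wrong genus. A trend that continues through the biggest shells means that their shape should not be taken as final.

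5. **Connect small and large specimens independently of outline.** Use prodissoconch size and sculpture, or DNA, because these do not change as the animal grows.

6. **Keep maturity and maximum length distinct.** Bivalves can grow well after ripening. If step 2 provides no suitable samples, write: "Examined shells reach 3.4 mm, with ripe gonads at 2.4 mm. Our gear may have missed larger animals, and full-grown dimensions and form are not yet established."

7. **Avoid predicting a larger size.** These precautions rest on a handful of field observations and offer no correction factor. Deep burial, rarity and patchiness are untested explanations, and records of burial below 20 cm involve much bigger thyasirids. Many species are truly minute.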